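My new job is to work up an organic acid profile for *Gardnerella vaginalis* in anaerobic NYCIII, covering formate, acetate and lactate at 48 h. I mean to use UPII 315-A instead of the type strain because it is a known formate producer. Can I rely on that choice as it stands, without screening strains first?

Yes. UPII 315-A secretes formate in anaerobic broth, and NYCIII with an enzymatic assay is a workable way to see it. I don't need a preliminary screen to justify that. ATCC 14018 gives no detectable formate, so using it would have left a real product of the species out of my profile.

What does the run itself need? I'll grow triplicates at 37°C, take OD600 at harvest, and subtract uninoculated NYCIII from every acid reading. Since formate is one of my analytes, this will document secretion by my own stock at no extra cost.

What can I claim afterwards? I'll have the amounts made by this strain in this medium. Other isolates might make more or less, and being a formate producer doesn't tell me how representative its acetate or lactate is. If I'm later asked for a species-wide picture, I'll measure more isolates with this one as the formate control.

I'm going ahead with UPII 315-A, and its name goes in the figure title.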